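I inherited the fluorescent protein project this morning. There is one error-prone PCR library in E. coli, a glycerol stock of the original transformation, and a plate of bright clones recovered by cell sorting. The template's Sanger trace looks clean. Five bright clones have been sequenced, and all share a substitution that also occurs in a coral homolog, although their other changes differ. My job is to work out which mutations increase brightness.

I am tempted to credit the shared substitution, but how common was it before sorting? Sanger can miss template variants below roughly 15–20%, and a PCR or cloning bottleneck could have made one dominant. Its descendants would pick up different extra mutations, just as these have. A neutral change at frequency f appears in all k winners with probability f^k, so at 90% I would see five out of five about 59% of the time. The homolog doesn't resolve that. I don't know how often such takeovers happen, so I need to check this library.

First, I'll retest the bright clones and plate the original stock with only the plasmid's antibiotic. The essential step is to sequence four colonies picked at random, without looking at their fluorescence. Reading the bulk template again would not tell me what entered the sorter.

Next, I'll tabulate every change and count identical winners once. I'll include silent changes, because one that always travels with the shared substitution would suggest a common ancestor.

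I'll estimate f from the unsorted colonies and mark anything in both groups as probable background. If the stock won't grow, I'll suspect background and report the shared change's effect as unknown.

Then I'll decide whether four is enough. The chance of seeing a variant in n clones is 1 − (1 − f)^n, which gives 94% at a frequency of one half but only 59% at one fifth. I'll need more clones before claiming enrichment.

Among the remaining mutations, I'll favor different substitutions that sit close together or make similar chemical changes.

Finally, I'll put each candidate, and the shared substitution, separately into a clonally purified, verified parent and compare brightness with that parent in fresh cells. Background can still matter, so candidates that fail alone get another test with the shared change.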